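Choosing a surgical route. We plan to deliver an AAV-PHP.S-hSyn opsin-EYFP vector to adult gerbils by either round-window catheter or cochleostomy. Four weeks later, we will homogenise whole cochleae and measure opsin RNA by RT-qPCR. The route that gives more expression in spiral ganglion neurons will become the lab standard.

A whole-cochlea homogenate includes inner hair cells, which at least one AAV-PHP.S-hSyn construct labels in adult gerbils despite its neuronal promoter.

1. Reserve about three ears per route for histology, because pooled RNA hides its cellular source.
2. Stain for EYFP, parvalbumin (neurons) and calretinin (inner hair cells). Include an untreated animal, since virus can cross between ears.
3. Count total and labelled inner hair cells, because catheter delivery can destroy most of them.
4. Rank routes by RNA only if neurons are labelled and hair cell rows are intact and unlabelled. Otherwise, rank them by labelled neuron counts.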